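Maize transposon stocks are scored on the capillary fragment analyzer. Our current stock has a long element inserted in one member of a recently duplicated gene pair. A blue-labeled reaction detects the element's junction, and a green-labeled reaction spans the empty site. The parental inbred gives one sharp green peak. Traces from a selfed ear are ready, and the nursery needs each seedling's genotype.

1. Enter seedlings with both peaks as provisional. The analyzer measures length, which cannot distinguish equal-sized paralogs. When both target alleles are interrupted, the primers may amplify the duplicate, although the intact target outcompetes it in the inbred.
2. Count carriers lacking the green peak. Expect one third. The chance of none among n carriers is (2/3)^n.
3. Repeat the empty-site reaction on the two-peak seedlings with unlabeled primers, and sequence it. This is the deciding step. At positions distinguishing the genes, target bases support one intact allele, while consistent paralog bases indicate a probable homozygote.
4. If the paralog appears, move the primers' 3' ends onto distinguishing bases. Require suspected homozygotes to lose the green peak while heterozygous siblings keep it, which shows that the reaction is specific and still works.
5. If reads match the target but homozygotes remain absent, test both junctions and prefer another allele. A lethal deletion or rearrangement is possible, though unproven.
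6. Include a confirmed homozygote in later runs. While it gives no green peak, sequencing is unnecessary.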